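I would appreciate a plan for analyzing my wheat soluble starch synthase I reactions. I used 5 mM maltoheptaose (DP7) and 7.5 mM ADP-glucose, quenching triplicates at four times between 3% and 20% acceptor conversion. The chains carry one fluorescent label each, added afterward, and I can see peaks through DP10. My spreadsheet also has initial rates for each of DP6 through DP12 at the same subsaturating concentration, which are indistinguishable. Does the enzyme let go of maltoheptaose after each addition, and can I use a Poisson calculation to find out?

Yes, a Poisson calculation suits these data. It assumes that a chain is equally likely to be extended however many glucoses it has already gained. That fails when the acceptor sits just below a jump in activity, as DP7 does for barley granule-bound starch synthase. The first product is then used preferentially, which can imitate retention. Your rates are flat through DP12, beyond your longest product, so the assumption holds and your existing reactions are enough.

1. Subtract the background and correct for any longer chains in the starting material. Divide each peak area by the total, including unreacted DP7. With one label per chain, these values estimate mole fractions.

2. Call the fraction with j added glucoses p(j), so that DP7 has j = 0. Calculate the mean number of additions, m, by summing j × p(j).

3. Multiply m by 5 mM to estimate the donor consumed. It should be well below 7.5 mM at your conversions. This matters because the reverse reaction can redistribute lengths once the donor is exhausted.

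4. Calculate the expected fractions from P(j) = exp(−m) × m^j / j!. Overlay them on each measured profile, and judge any differences against the scatter of your triplicates.

5. Calculate conversion as x = 1 − p(0), then divide the combined fraction of DP9 and longer by x. Release after every transfer predicts roughly x/2, so at 10% conversion about one product in twenty should have been extended again.

6. Plot that ratio against x and extrapolate to zero conversion, with a confidence interval.

If the profiles match and the intercept is indistinguishable from zero, report distributive elongation, which is the expected behavior of this enzyme. An early excess of long chains with a positive intercept would support processivity. In either case, state the acceptor length and reaction conditions alongside your conclusion.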